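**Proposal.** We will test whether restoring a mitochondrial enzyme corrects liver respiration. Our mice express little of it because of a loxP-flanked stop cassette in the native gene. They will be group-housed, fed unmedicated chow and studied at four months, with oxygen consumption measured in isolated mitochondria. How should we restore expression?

**Review.** Reversing a model's built-in switch can mislead if doing so also lifts a stress that only deficient animals feel. That may happen with doxycycline-induced knockdown, since the drug inhibits mitochondrial translation and its removal could pass for rescue. Findings vary between labs, so users of those models should check by restoring the protein with dosing continued.

That problem requires a drug that maintains the deficiency and leaves when the protein returns. Your deficiency is maintained by a piece of DNA, and there is no medication to stop.

Use the switch as designed. Deliver Cre with a liver-directed AAV, compare with the usual vector and Cre controls, and confirm excision and enzyme recovery. No separate rescue transgene is needed.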